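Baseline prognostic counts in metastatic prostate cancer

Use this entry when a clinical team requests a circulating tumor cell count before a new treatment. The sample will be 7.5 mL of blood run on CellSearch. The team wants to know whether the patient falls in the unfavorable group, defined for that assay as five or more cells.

1. Confirm what is requested. Some true tumor cells carry CD45, so a search for as many as possible would use a leukocyte lineage channel and inspect EpCAM-positive events on both sides of it. This request concerns a cutoff established on CD45-negative counts.
2. Score nucleated, cytokeratin-positive, CD45-negative cells by the manufacturer's criteria, because the threshold describes exactly that population.
3. Leave CD45-positive events out, since adding them would change what the number means.
4. Report five or more cells as unfavorable and fewer as favorable.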